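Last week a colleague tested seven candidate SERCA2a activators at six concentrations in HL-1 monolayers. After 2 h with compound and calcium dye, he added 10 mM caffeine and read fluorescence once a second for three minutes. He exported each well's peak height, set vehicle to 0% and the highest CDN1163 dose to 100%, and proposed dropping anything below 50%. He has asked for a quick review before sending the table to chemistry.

No compound should be dropped on this scale. At high doses, CDN1163 can make the caffeine transient decay over ten times more slowly, whereas other activators leave half-decay at several seconds. This suggests a separate action on calcium clearance, which may also lift the peak. A selective compound could miss his threshold simply by lacking that action.

The raw traces allow a reanalysis. He should calculate ΔF as peak minus baseline and express it as a percentage of the plate's mean vehicle ΔF. For each well, he should also find the interval from the peak to baseline + ΔF/2, giving a lower bound where recovery falls short of that level.

Both values belong on dose plots. Doses with more than twice the vehicle half-decay can be set aside, though this unvalidated limit should reflect his replicate spread. The rest can be ranked by maximal amplitude and, where curves plateau, EC₅₀, followed by ATPase confirmation in cardiac microsomes.

Support for the slowing is limited, so he should inspect his CDN1163 wells first. Reduced Na⁺/Ca²⁺ exchange remains only a possible explanation.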